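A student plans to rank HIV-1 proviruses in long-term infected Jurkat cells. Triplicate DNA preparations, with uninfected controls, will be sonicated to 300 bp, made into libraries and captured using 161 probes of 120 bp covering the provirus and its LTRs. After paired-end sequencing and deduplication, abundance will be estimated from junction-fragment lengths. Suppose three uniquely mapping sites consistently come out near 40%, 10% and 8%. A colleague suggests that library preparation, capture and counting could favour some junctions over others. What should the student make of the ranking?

The obvious reading is that one provirus dominates the culture, at roughly four to five times the abundance of the next two. Sonication breaks DNA at nearly random positions, so each distinct fragment length at a junction represents a separate starting molecule, and more lengths mean more cells carrying that site.

Could uneven recovery produce this pattern? Triplicates would not expose it, since a favoured junction would be favoured every time. However, to erase the lead, the first junction would need to be recovered about four times as efficiently as the others, and there is little here to cause that. Every junction has essentially the same LTR end on its viral side, which is what the probes recognise. The fragments are sheared, ligated and captured together, and all three sites map uniquely. Host flanks differ in GC content and may amplify somewhat differently, but a fragment counts once whether it yields two reads or two hundred, which removes much of that effect.

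Counting does have a ceiling. Fragments of around 300 bp offer only a few hundred possible lengths, so independent molecules from an abundant site can coincide and be counted as one. If uncorrected, this understates the largest clone and narrows its lead. It does not reverse the order.

The size of each gap is therefore what matters. Modest differences in recovery cannot plausibly turn equal abundances into 40% and 10%. The gap between 10% and 8% is much smaller, so although its consistency supports that order, little should be built on it.

The ranking holds as an estimate of relative abundance. The student should report one clearly dominant provirus at about 40% of the integrations measured, followed by two of similar abundance at about 10% and 8%, and give the spread across the three preparations.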